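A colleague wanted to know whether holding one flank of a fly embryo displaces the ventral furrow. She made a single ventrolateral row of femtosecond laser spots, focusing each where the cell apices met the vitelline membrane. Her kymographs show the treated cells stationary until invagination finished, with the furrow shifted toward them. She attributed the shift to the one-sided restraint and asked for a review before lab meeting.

Her interpretation stands. A row becomes unreliable when it is made 2–5 μm inside the tissue, because it tends to resist briefly, come away, and allow more normal movement. She placed every spot at the contact between epithelium and membrane, which is the depth that gives lasting attachment. Her recording also covers the period when the flank would normally travel ventrally, so its stillness is meaningful. She should measure the furrow's offset from the ventral midline as usual and present it as the response to holding one side.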